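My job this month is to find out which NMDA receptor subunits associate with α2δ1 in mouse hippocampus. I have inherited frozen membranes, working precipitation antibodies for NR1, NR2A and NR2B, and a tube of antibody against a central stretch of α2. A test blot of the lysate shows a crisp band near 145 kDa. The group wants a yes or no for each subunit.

That crisp band does not tell me whether the antibody sees the particular α2δ1 attached to each subunit. If the bound pools are modified differently, a shared association could look specific to NR2A. Sugars might be responsible, although support for that is slight.

My first move is therefore to order two more antibodies, one against the α2 N terminus for scoring and one against δ1 for confirmation. Every reduced eluate will be shared among three blots, one per antibody, with input and IgG precipitate alongside. Gradient gels and 0.2 µm PVDF should keep both chains.

I will write yes when both new probes repeatedly rise above IgG, even if the central antibody shows nothing. I will write "not detected" only when all probes are blank and the bait came down well. An NR2 positive without NR1 will need another look.

To check for uneven recognition myself, I will compare unsaturated central-to-N-terminal signal ratios across baits, then rerun with N-terminal signals matched so that low loading cannot explain a missing band.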